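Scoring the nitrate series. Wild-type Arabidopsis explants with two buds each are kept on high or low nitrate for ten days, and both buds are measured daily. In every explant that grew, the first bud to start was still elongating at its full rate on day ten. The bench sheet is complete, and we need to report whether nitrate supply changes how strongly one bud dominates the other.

1. Check whether the leading branches stopped. Final lengths can conceal competition when a leader arrests and the suppressed bud catches up. Here the leaders kept their full pace through harvest, so ordinary endpoint scoring applies.
2. Keep explants in which a bud passed about 2.5 mm/day, because dormant pairs say nothing about dominance. Report their percentage for each treatment.
3. Divide the longer bud's day-ten length by the pair's total, and compare this relative growth index between nitrate levels. Values near 1 indicate dominance, and values near 0.5 indicate shared growth.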